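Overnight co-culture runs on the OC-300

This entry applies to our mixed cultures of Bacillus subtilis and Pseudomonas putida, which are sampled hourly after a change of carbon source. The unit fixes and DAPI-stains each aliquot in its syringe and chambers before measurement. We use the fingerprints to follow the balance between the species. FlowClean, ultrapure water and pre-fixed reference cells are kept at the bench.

1. **Add 4 mL of FlowClean to 396 mL of ultrapure water.** This 1% dilution matters most. Cleaner at 10% or full strength can mimic a community shift, probably by leaving residue that attacks cells. Full strength also offers little more cell removal than water.
2. **Wash after each measurement, then rinse twice with ultrapure water.** Include ports, syringe, chambers, tubing and the cytometer line, because all can retain cells.
3. **Start three to four hours ahead.** Early counts can wander.
4. **Run about ten culture and blank pairs per species, with staining.** Species wash out differently. Calculate carryover as 100 × blank concentration / previous culture concentration. About 1–4% is normal, so do not add cleaner to chase 0.1%.
5. **Check reference plots against manual preparation and water-only washing.** DAPI and forward scatter should agree within replicate variation, since clean blanks cannot reveal cell damage. The recipe rests on limited evidence, so recheck for new strains or stains.
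6. **Flag populations at a few percent of their preceding concentration.** They may be leftovers.
7. **Continue scheduled cytometer cleaning.** This dilute wash does not replace it.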